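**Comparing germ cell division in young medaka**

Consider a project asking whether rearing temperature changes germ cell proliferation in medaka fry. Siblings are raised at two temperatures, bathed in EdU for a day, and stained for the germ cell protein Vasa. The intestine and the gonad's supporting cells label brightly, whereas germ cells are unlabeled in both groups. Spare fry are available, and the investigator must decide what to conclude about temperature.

A positive control speaks only for the cell type in which it worked. In zebrafish about 8–13 days old, EdU immersion can label most gonadal somatic cells yet miss multiplying germ cells. Findings vary between laboratories, and the problem cannot be assumed in medaka. Test for it by counting germ cells every two days. An increase without labeling reveals assay failure.

Phospho-histone H3 (pHH3) provides a measure independent of uptake. The following zebrafish procedure is a starting point, and both antibodies need validation in medaka.

1. Fix fry overnight in 4% paraformaldehyde at 4°C. Store them in methanol at −20°C for at least 16 hours.
2. Rehydrate, bleach if necessary in 3% H2O2 with 0.5% KOH for 10–15 minutes, and permeabilize with proteinase K.
3. Block for one hour in PBS with 2% BSA, 2% goat serum, 0.1% Triton X-100 and 1% DMSO.
4. Apply mouse anti-pHH3 and rabbit anti-Vasa overnight at 4°C.
5. Reveal pHH3 with an HRP-conjugated secondary and fluorescent tyramide. Reveal Vasa with a fluorescent secondary at 1:500, and add DAPI.
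6. Image entire gonads at intervals of 5 µm or less, counting each cell once.
7. Score germ cells with pHH3 throughout the nucleus as positive.
8. Calculate 100 × positive germ cells / all germ cells for each gonad.

Steps 5 and 7 deserve the most care. Counting only metaphase and anaphase figures makes pHH3 seem too sparse to use, whereas amplification and inclusion of the prophase pattern can provide ample positives. Establish digestion, primary antibody concentration and tyramide time on spare wild types against a no-primary control, then keep them fixed.

Match developmental stages closely, particularly because temperature changes the pace of development. The percentage may include G2 cells, so it is a relative index that cannot be converted to a division rate or compared with somatic EdU values. Support any difference with serial counts and a TUNEL assay for death.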